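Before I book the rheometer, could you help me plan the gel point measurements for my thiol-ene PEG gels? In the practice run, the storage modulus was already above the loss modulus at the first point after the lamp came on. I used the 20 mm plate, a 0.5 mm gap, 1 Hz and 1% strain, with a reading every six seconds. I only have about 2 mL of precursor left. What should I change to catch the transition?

Turn the lamp down and sample faster. Thiol-ene PEG gels can set within a few seconds, so yours probably gelled before the first reading. Start at about a tenth of the present intensity, or around 1 mW/cm² at 365 nm, measured at the sample position. Aim for a crossover at 30 to 60 seconds. Dimming is better than cutting initiator because it preserves your formulation.

First, check any readings from before the lamp came on. If the storage modulus was already higher, the likely explanation is instrument inertia or torque noise, both common with watery precursors. A raw phase near 180° indicates inertia. Also check that the stock still flows freely, as thiol-ene mixtures can react prematurely. Keep it in foil and, for future batches, add the thiol just before use.

Use fast oscillation mode if available, with a point every 0.2 to 0.5 seconds at 5 Hz. Ordinary acquisition needs at least one cycle per point, so if inertia dominates at 5 Hz, use 1 to 2 Hz and dim further. Try 5 to 10% strain to lift the early signal, dropping to 1% once the gel forms. Record 30 to 60 seconds in the dark, then trigger the lamp from the software.

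Keep the 20 mm plate and reduce the gap to 0.3 mm. That takes about 95 µL rather than 160 µL, giving you roughly 15 runs with loading losses. Spend two or three finding the intensity, then run triplicates at fixed temperature with a solvent trap. Before booking, time a few 20 µL drops under the dimmed lamp, probing with a pipette tip. Half a day should then be enough.

Report the crossover as an apparent gel time, with intensity and frequency. It won't necessarily scale with dose to your working intensity, partly because oxygen can delay the onset. If it remains too fast, use short, timed light pulses and measure between them. Frequency sweeps in those pauses also locate the true gel point, where tan δ is independent of frequency.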